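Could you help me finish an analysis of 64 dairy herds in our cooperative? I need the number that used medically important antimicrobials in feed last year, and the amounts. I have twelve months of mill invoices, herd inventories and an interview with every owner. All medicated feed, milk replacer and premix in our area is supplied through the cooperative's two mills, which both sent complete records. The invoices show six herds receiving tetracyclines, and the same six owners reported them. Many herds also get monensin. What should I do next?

You can go ahead with the invoices and interviews. Their agreement would be weak reassurance if veterinarians also sold premixes, because those sales bypass mills and owners may leave them out of interviews. In your area every such product passes through two mills, and you have both sets of records, so there is no separate supply route to trace.

1. List each medicated delivery by herd, date, drug, quantity and concentration. Classify the tetracyclines as medically important and keep monensin, an ionophore, apart.

2. Count a herd if it has a purchase or reported use. That gives six of 64, or about 9%. Include a confidence interval if you want to generalize beyond these herds.

3. Multiply kilograms of product by its concentration in mg/kg and divide by 1000 to obtain grams of drug.

4. Where an interview gives no feed quantity, multiply animals by treatment days by daily intake. Lacking farm figures, use 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of milk replacer powder per kilogram of body weight. Confirm the days actually treated, and whether calf numbers mean those present or those raised annually.

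5. Prorate deliveries that extend beyond your twelve months. Divide each herd's grams by its cow-years, which here equal its average cow inventory.

6. Compare invoice and interview amounts using Lin's concordance coefficient and Bland–Altman plots. Do this separately for tetracyclines, since monensin will probably dominate the total. With only six users, expect that comparison to be imprecise.

Report six herds as your count, state that the records cover all suppliers, and note that a purchase does not prove the whole quantity was fed. You do not need to collect veterinary sales records for this.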